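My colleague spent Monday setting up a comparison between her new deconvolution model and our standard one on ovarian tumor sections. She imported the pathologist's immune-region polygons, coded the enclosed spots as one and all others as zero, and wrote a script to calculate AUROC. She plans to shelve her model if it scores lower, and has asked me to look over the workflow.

A lower score could make her discard the better model. Polygons can omit whole dense infiltrates, turning correct detections into apparent errors. Before accepting the zeros, she should pool both models' high-scoring unmarked spots and shuffle their image crops with equally many random spots and some annotated ones. A second pathologist should grade infiltration without knowing groups or predictions. If the disputed spots grade above random ones and resemble annotated ones, the polygons are probably incomplete. She should then check whether correcting the reviewed spots changes the ranking.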